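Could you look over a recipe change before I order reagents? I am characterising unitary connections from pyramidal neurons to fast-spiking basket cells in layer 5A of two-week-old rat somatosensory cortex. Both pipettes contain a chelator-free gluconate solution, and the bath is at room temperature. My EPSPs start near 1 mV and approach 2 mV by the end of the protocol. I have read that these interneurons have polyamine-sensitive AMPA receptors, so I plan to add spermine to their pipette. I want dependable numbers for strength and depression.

Find out which cell is changing before you order anything. The polyamine explanation is borrowed from other synapses, and even close relatives differ: the same connection in layer 2/3 holds steady under your conditions. In layer 5A, the likely cause is dialysis of the pyramidal neuron, which seems to increase release over 20–30 minutes. Omitting chelator does not protect you.

1. Write down both break-in times. Patch the interneuron first where possible, so that searching does not consume the pyramidal neuron's early minutes.

2. Follow untreated connections for about 50 minutes, giving two spikes 100 ms apart every 7–10 seconds. Repeat this for any other age or connection you add.

3. Bin amplitudes by five sweeps and divide by the mean of the closing ten minutes to see where growth ends. Compare failures and mean EPSP2/mean EPSP1 between the opening and closing ten minutes of each pair. Increased release should deepen depression and reduce failures, most visibly in connections that began unreliable. Postsynaptic changes can also affect both measures.

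4. Do the deciding experiment. Keep a basket cell for 45 minutes or longer, then patch a new pyramidal partner. In other recordings, keep the pyramidal neuron and change the basket cell. Whichever new cell starts the climb again is the likely source. If only the pyramidal neuron does, spermine in the basket cell is unlikely to stop it. The presynaptic account rests on few recordings, so this check is worth your time. Loss of a mobile calcium buffer is plausible but unproven.

5. If that source is confirmed, start any manipulation only after 30 minutes of pyramidal dialysis and a further 50–100 flat baseline sweeps. Discard recordings if access resistance shifts by over 15%.

6. Publish early and plateau numbers separately, matching dialysis times and checking both windows in any group comparison. Your early numbers probably come closest to native strength and depression.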